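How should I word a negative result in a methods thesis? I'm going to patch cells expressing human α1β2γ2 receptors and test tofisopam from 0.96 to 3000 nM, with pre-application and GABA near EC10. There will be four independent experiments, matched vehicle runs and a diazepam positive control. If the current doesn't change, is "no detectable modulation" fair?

Your compound is tofisopam, which has no halogen and a different ring system from diazepam. Flat curves mislead with some 4′-halogenated benzodiazepines, which inhibit α1β2γ2 currents once flumazenil is present. That is why an uncharacterised negative normally gets a second curve in 3000 nM flumazenil. Tofisopam is already known to stay flat at this receptor either way, so your design is sufficient. If diazepam potentiates and tofisopam tracks vehicle, write "no detectable modulation of α1β2γ2 currents up to 3000 nM at EC10 GABA".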